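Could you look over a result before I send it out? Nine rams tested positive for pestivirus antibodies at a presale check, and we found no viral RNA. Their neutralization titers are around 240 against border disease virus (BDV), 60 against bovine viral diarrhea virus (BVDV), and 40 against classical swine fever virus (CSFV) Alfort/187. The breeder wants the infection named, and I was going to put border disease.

Titers like these can arise in two ways. The rams may have met BDV, or they may have met a virus that your panel represents poorly, leaving BDV as the strongest cross-reaction. A CSFV-related ovine pestivirus can do this, because antibodies to it react weakly with genotype 1 CSFV, including Alfort/187, and strongly with genotype 2.

Hold the report and have an authorized laboratory repeat the titrations side by side, to endpoint. Ask for Alfort/187, the genotype 2 strains Diepholz and Catalonia01, BVDV-1, BVDV-2, two BDV strains including a local one, and ideally the ovine virus. Another genotype 1 strain would not close the gap.

For each ram, compare the highest titers within each species, without averaging genotypes. Probable BDV requires a consistent lead of at least fourfold, including over genotype 2. If genotype 2 instead leads BDV and BVDV by that much, suspect the ovine virus and contact the veterinary authority to rule out swine fever. The pattern's specificity is unknown, so seek RNA to sequence from the flock's next lambing.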